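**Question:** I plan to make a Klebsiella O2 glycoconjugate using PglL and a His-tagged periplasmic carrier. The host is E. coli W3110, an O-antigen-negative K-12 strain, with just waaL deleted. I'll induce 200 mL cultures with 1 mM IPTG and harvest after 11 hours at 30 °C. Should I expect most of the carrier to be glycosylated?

**Best answer:** You're treating an old laboratory stock as an empty vessel. Such stocks have genetic baggage, whose effects are easily mistaken for the experiment's. The fly line 109-30-Gal4, for instance, is used to switch genes on, but its insertion also impairs the gene sickie, so crossing it to a lethal sickie mutant gives essentially no adults carrying both.

Your host's baggage is an O-antigen cluster, broken at wbbL but otherwise largely present. It may depress conversion and leave you blaming PglL.

So don't count on it. Those genes can suppress O2 glycosylation despite the waaL deletion, by an unknown mechanism, leaving only about a tenth of the carrier modified. Other systems do well with them, so measure yours first as ladder/(ladder + unmodified band) on an unsaturated anti-His blot. If that is low, remove wbbH through wbbL by Lambda Red, which can bring conversion near 90% and raise sugar yield roughly twelvefold. Compare both hosts under identical induction, checking purified conjugate sugar per litre too.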